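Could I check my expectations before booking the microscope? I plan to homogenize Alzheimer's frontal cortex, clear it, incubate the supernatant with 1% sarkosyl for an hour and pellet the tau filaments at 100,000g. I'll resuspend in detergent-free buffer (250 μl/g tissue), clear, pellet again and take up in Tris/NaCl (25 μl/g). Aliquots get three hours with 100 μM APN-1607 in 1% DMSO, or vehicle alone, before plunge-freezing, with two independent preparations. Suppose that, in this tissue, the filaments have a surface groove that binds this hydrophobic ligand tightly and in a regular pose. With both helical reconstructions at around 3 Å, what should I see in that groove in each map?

Let's follow a filament. For an hour it sits in roughly 34 mM sarkosyl, which its cross-β core tolerates, although detergent probably visits the groove. We then pellet it, dilute it in detergent-free buffer, pellet it again and dilute it once more. Could sarkosyl stay aboard, filling the control groove and excluding ligand? Carry-over might leave very roughly tens to hundreds of micromolar, far below micelle-forming levels. To matter, this flexible, rapidly exchanging detergent would have to bind tightly, and to show clearly it would also need a consistent position. Neither is likely. Our filament then spends three hours with 100 μM of a tight binder, which should win the groove, and freezes with it still present.

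Next we average that filament using its roughly 4.8 Å rise. APN-1607 is several rungs long, so even a regular pose can blur if molecules lie along the axis in different registers. That limits atomic detail but leaves the site visible.

We should therefore see clear extra density in the treated groove, probably a rod or streak along the axis, and an essentially empty groove with vehicle. The tau fold and its usual unassigned densities should match in both maps. Go ahead and book.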